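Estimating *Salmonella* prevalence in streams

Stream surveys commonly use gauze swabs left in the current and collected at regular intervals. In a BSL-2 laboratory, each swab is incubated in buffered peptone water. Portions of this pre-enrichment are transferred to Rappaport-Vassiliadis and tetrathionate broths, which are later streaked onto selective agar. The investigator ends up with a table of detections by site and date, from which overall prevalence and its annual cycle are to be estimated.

Each detection in such a table arises only after cells have grown through successive media. A blank can therefore mean that *Salmonella* was culturable in the pre-enrichment but failed in both broths. These losses can remove a tenth or more of the positives, and because they vary through the year, they can create an apparent off-season.

To recover such samples, streak every pre-enrichment directly onto XLT-4 when inoculating the broths. Incubate the plate at 37°C and inspect it at 24 and 48 hours. Purify up to three suspect colonies, then confirm them by agglutination or PCR. Prevalence is the number of swabs confirmed by any route divided by the number tested. A swab is "not detected" only if the direct plate and all other routes are negative. Retain both broths, and use identical routes throughout.

The practice rests on evidence from few waters, and its yield may depend on enrichment conditions. Measure it locally as the monthly fraction of positives missed by both broths, and plot the annual cycle with and without them.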